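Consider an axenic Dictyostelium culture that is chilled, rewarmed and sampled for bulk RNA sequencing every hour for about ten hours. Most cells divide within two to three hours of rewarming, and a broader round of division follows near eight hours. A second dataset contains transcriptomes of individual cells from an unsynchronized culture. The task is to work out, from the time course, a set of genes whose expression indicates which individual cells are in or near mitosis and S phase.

Take M/S from the hours leading into the second division, about 5–7, and take the G2 reference from about hour 3. This choice follows from how the samples arise.

A bulk measurement is approximately the sum of each phase's expression, weighted by the fraction of cells in that phase, plus any disturbance from the treatment. Tight synchrony helps only if that disturbance is small. The first cycle shows little of the normal M/S program, with cold shock the likely but untested cause. Hours 0–2 therefore leave the contrast.

Next, transcripts accumulate before the division they support. When cell counts have jumped at hour 3, growth genes are peaking. The next M/S peak comes at hours 5–7, while counts still look quiet. Subtracting hours 6–8 from hours 2–4 thus approximates growth minus M/S, the reverse of what is wanted.

The windows must consequently be located from expression itself.

1. For each adequately detected gene with normalized expression x(t), calculate p(t) = 100 × x(t) / Σx(t), summing over all hours.
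2. Require max(p) > median(p) + 1.5 × MAD(p), where MAD is the median absolute deviation. Group passing genes by their hour of maximum.
3. Obtain an undisturbed standard by clustering the unsynchronized cells. Select markers, for example at AUC > 0.8, for the cytokinesis cluster and the translation and oxidative phosphorylation cluster.
4. With N genes measured in both datasets, K markers, n genes in an hourly group and k shared, calculate the hypergeometric probability of at least k matches. Let these enrichments fix the windows, since annotation alone would also admit hour 1.
5. Select genes that peak within the M/S window and significantly exceed the reference there.

The result should rise before the second division, decline after it and contain few ribosomal genes. This reasoning rests on limited data and does not establish classification accuracy. Test it against a PCNA reporter, and derive the hours afresh for other strains, media or synchronization methods.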